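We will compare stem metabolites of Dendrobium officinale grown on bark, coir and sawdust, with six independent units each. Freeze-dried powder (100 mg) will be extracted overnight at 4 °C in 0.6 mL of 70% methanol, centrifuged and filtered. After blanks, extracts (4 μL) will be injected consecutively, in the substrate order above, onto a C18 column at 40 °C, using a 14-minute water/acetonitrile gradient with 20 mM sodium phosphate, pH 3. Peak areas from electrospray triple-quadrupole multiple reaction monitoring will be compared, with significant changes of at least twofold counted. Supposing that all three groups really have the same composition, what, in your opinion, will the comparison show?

With identical compositions, any systematic difference must come from the measurement. The relevant question is whether instrument response can change twofold during the sequence. Eighteen 14-minute gradients take a little over four hours, plus re-equilibration. With a volatile mobile phase and a thermostatted column, drift over that period would usually be perhaps 10 to 20%, too little to produce many twofold changes.

Sodium phosphate, however, is not volatile. At an assumed flow of 0.3 mL/min, a 20 mM solution delivers roughly 0.7 mg of salt per minute, or around 0.1 to 0.2 g over the sequence, depending on the gradient. It suppresses electrospray ionisation immediately and diverts analytes into sodium adducts that the usual transitions miss. It also accumulates on the spray needle and sampling orifice, progressively reducing transmission. A severalfold loss within hours is plausible, as is outright blockage. Retention drift should be minor by comparison, although phosphate can precipitate at high acetonitrile content.

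The injection order turns this decline into an apparent substrate effect. Bark is measured with the cleanest source, coir with a partly fouled one and sawdust with the dirtiest. The groups' midpoints are at least 84 minutes apart, and the initial blanks cannot reveal the subsequent loss of sensitivity.

The comparison will most likely show false differences, predominantly in the order bark above coir above sawdust, with the most twofold changes between bark and sawdust and weak peaks disappearing late in the run. If suppression or blockage is severe from the outset, there will be little usable data at all. The phosphate should be replaced with 0.1% formic acid or dilute ammonium formate, the injections randomised, and a pooled quality control injected every few samples. Under those conditions, essentially no metabolites should show significant twofold changes.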